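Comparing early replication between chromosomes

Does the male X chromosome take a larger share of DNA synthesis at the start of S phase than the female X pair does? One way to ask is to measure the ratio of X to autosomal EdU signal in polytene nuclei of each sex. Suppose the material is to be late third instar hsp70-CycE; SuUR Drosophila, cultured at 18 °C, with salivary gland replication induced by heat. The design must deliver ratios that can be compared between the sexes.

The set of active regions changes as S phase proceeds, so a chromosome's share of the signal can depend on stage. A comparison of initiation requires nuclei that have all started recently.

The ordinary 37 °C shock supplies these poorly. Nuclei in these glands enter at scattered times, and by the point at which all label, on the order of two to three hours, they differ widely in progress. Averaging them could conceal an early sex difference. Lowering the pulse to 35 °C tightens entry enough that all are replicating within 90 minutes.

Sort larvae by sex shortly before pupation and hold both groups at 35 °C for 30 minutes. After recovery at room temperature, dissect between 70 and 90 minutes from the end of the pulse, using identical times for both sexes. Expose the glands to 4 µM EdU for 7–10 minutes and fix them promptly. Because nuclei still vary somewhat, stage each one by its autosomal pattern. Then calculate the ratios and compare males with females within the same early class.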